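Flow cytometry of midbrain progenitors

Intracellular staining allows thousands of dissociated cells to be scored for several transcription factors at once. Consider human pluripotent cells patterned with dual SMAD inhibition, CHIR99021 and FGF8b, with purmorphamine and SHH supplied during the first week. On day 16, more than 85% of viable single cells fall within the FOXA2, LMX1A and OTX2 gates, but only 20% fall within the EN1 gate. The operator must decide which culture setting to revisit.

Purmorphamine duration deserves testing alongside WNT and FGF8. A full FOXA2 gate does not establish that Hedgehog exposure was sufficient, because longer treatment can expand the EN1 population while the other gates stay unchanged. Evidence for this is sparse, so compare first-week treatment against 2 µM purmorphamine on days 1–16 in at least three otherwise identical differentiations, harvested at the same age. Record EN1/LMX1A double-positive events among all viable single cells. Prefer the schedule that consistently increases them, provided they retain FOXA2 and OTX2 and hindbrain markers remain low.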